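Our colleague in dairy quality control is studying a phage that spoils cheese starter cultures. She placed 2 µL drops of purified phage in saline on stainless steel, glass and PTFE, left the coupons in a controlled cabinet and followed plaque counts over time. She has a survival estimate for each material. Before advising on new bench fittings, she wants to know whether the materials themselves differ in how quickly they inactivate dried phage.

Her comparison mixes inactivation with spreading. Saline beads on PTFE and flattens on clean glass, so the same dose can be packed about five times more densely on PTFE. Denser deposits stay infectious longer, which could make PTFE seem protective without any other difference. Identical drops suit a question about splashes, provided density is reported. Her question needs the following repeat.

1. Photograph a 2 µL saline drop beside a scale on each cleaned material, and measure its footprint.
2. Calculate density as concentration × volume / wetted area. The coupon's dimensions do not enter this calculation.
3. Give every material one density, several logs above detection. This is the decisive change. Ideally, cover equal marked areas with equal doses and volumes, checking for retraction or overflow. PTFE will probably resist this, in which case set concentration to target density × footprint / volume. At 10⁴ plaque-forming units per mm², a 2.5 mm² footprint needs 2.5 × 10⁴ units and a 12 mm² footprint needs 1.2 × 10⁵. Report the unequal doses and drying times.
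4. Prepare a second series on every material at one tenth of that density.
5. Hold temperature and humidity steady, and sample from deposition until plaques are undetectable. Fit log titer against log time, omitting time zero and allowing curvature. Estimate when each curve crosses one common detection limit, with confidence intervals.
6. Plot log survival time against log density. If the materials share a curve, density probably explains their original ranking. If they separate at equal density, other properties are implicated.
7. On one material, confirm that two combinations of dose and area with equal density give similar survival.

That last check matters because the approach rests on glass and coated glass, and density has not been cleanly separated from drying speed. Her conclusions should not extend to milk residues, porous boards or fittings that stay wet.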